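Does a fishing boat visit port only when its transmitter says so? Units can go quiet near harbour, so software that demands an in-port position misses visits and reports overlong trips. Combining the length of the silence with speed and distance reveals the hidden stops.

Is DNA usable only when it looks pure? Kit extracts of phenolic-rich roots can fail absorbance standards and still amplify, because what absorbs ultraviolet light need not block the enzyme. A trial reaction judges them better.

Either way, a convenient sign has become a condition that real cases can fail.

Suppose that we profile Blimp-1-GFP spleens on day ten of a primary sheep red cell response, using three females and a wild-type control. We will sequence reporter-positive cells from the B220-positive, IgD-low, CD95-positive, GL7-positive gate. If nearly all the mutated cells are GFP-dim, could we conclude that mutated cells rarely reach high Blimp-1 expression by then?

Here a population is being described from whatever passed a checkpoint. If passing depends on the property under study, the description partly reflects the checkpoint. GL7 is our port signal or purity ratio, and it appears to wane as Blimp-1 builds. Mutated bright cells are therefore undercounted, and their rarity would be unproven. Merely lifting the requirement would admit mostly unmutated cells too, so proceed as follows.

1. Gate B220-positive, IgD-low, CD95-positive cells and plot GL7 against GFP.
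2. Set the threshold on wild-type germinal center cells. Split the positive range, roughly 1.5 to 2 logs, into dim and bright.
3. Keep both GL7-positive fractions and the mutated GL7-low or negative bright fraction.
4. Exclude GL7-negative dim cells, which are mostly germline, and conventional B220-intermediate, CD138-positive plasma cells.
5. Sequence a few cells from retained and rejected fractions, then recalculate the bright share of mutated cells.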